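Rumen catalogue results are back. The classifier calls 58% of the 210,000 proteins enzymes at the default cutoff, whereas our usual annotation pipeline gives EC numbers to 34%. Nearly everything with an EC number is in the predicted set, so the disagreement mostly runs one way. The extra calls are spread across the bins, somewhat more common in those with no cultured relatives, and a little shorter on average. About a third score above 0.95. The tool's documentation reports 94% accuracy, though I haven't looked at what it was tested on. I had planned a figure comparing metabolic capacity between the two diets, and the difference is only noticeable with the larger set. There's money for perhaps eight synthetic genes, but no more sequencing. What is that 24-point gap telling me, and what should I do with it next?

The gap is probably a mixture of real enzymes that lack EC assignments and false positives. Pipelines miss enzymes in uncultured organisms, but 58% is high, and classifiers also struggle with short, unfamiliar proteins. Scores above 0.95 needn't mean 95% reliability.

I'd work in this order:

- Check what the 94% was measured on. Random splits of Swiss-Prot flatter performance, so retest on characterized enzymes and nonenzymes distant from the training set, including truncated copies. Even well-annotated entries without EC numbers can be enzymes, so check the negatives' names, families and Gene Ontology terms, and score supported nonenzymes, uncertain cases and apparent enzymes separately.
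- Run the roughly 50,000 extras through InterProScan and dbCAN. Catalytic domains suggest missed annotation, while binding proteins and regulators suggest false calls. Flag partial genes.
- Examine about 100 random unexplained proteins using predicted structures and Foldseek, looking for intact catalytic residues.
- Repeat the diet comparison with complete genes, stricter cutoffs and supported calls, using animals as replicates. See whether a few abundant bins drive it.

Then spend the eight genes on complete, assayable members of the families driving the difference. Eight can establish particular activities, but cannot give a useful error rate.

Base the figure on the EC set, with the expanded set alongside as exploratory. If the difference survives and maps to specific functions, you have a metabolic result. Otherwise, report no clear difference in annotated capacity.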